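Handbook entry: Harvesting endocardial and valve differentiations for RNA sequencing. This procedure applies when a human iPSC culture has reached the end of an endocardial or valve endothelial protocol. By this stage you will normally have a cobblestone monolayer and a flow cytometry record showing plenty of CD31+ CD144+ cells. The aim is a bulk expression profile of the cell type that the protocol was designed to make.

A profile made straight from the CD31+ CD144+ pool will overstate vascular genes and understate endocardial ones, because even valve protocols produce vascular endothelium. Each gene reads as roughly (1 − f)E + fV, where f is the vascular fraction and E and V are the endocardial and vascular levels. If f is 0.25 and V is ten times E, the reading is 3.25 times the true level.

1. Choose antibodies to extracellular epitopes and test them on unfixed cells, including a vascular positive control. Many CLDN5 antibodies recognize the cytoplasmic tail and would let vascular cells pass as negative.
2. Stain for viability, CD144, LEPR and CLDN5. LEPR is enriched in chamber and valve endocardium, whereas CLDN5 marks vascular cells. **Do not replace LEPR with NPR3**, because valve endothelium lacks it. CD31 can be dropped once you know that all CD144+ cells carry it.
3. Gate live singlets and then CD144+ cells, so that only intact endothelium is assessed.
4. Plot LEPR against CLDN5, placing both boundaries with fluorescence-minus-one controls. Record the vascular fraction each time, since batches can differ.
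5. **Collect LEPR+ CLDN5− cells as your sample.** Put CLDN5+ cells in another tube as a matched comparator. If LEPR resolves poorly, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.
6. Run qPCR before committing to libraries. Both tubes should express CDH5, and the sample should have more LEPR and far less CLDN5. For independent evidence, check endocardial ADGRG6, ART4 and TMEM108 against vascular PDGFB, A2M and PREX2. Low NPR3 is compatible with valve identity.
7. If separation fails, seek other surface markers in human fetal single-cell data. Inspect valve, chamber and vascular clusters individually, since pooling can hide a marker's absence from valves.

Pilot this on each line, because the sort has been shown for only one line and protocol, without transcriptome-wide confirmation of purity. The cells remain fetal-like and may include chamber endocardium, so call them endocardial-enriched until benchmarked against primary valve cells.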